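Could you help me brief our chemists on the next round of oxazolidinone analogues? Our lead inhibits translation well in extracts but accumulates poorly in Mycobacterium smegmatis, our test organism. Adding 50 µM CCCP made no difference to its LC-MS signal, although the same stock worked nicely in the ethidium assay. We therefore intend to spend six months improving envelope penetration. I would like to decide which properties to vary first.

Hold the brief until you know whether entry is the obstacle. A working ethidium control does not show that CCCP would reveal export of your lead, even by a proton-driven pump. Nobody knows how often such misses occur, so test your own compound.

First, pick transporters from several families whose knockdown increases sensitivity to the lead. Deplete each by inducible CRISPR interference for 18–24 hours, alongside a non-targeting control.

The deciding comparison is between living cells and cells fixed for an hour in 4% paraformaldehyde after depletion. Expose both to 20 µM lead for four hours, wash twice cold, and calculate A = pellet signal / (initial medium signal × optical density), using internal-standard-corrected signals. Find R = A(depleted) / A(undepleted) within each state. Trust this only if fixation, at 2% for ethidium, abolishes the dye's CCCP response while preserving a known wall defect's effect.

If R exceeds one only in living cells, and guide-resistant active transporter reverses this while an equally expressed inactive version fails, ask for analogues that escape efflux. If both ratios rise, penetration work has support, although efflux may coexist. If neither rises, the question stays open, because pumps can be redundant.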